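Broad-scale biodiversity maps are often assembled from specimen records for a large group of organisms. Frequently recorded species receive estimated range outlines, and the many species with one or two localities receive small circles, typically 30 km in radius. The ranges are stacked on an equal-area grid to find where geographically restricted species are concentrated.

Summing inverse range areas, 1/A, turns collecting sites into hotspots, because circles usually understate true ranges. Those ranges may be tens of times larger, so weights must stay fairly flat over that span. Adding a large constant achieves this: sum 1/(A + c), starting at c = 60,000 km², about twenty circles. That value is unvalidated, so compare maps from zero to 120,000 km². Keep the smallest c at which isolated specks largely fade while well-documented small centers remain.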